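**Handout: What was removed before you counted?**

A high cell density in a flattened retina seems to mean that plenty of cells survived. Yet dissection trims the sparsely populated rim, raising average density while lowering the total count. If diseased retinas lose more rim, real cell loss can be hidden.

Chemists remove fat from tissue extracts by shaking them with hexane and watery methanol, then discarding the hexane. Lipids called ceramides partly leave with it, while phospholipids stay, so the extract looks poorer in ceramides than the tissue was.

Both preparations remove a particular kind of material, leaving a remainder that misrepresents the whole.

**Exercise**

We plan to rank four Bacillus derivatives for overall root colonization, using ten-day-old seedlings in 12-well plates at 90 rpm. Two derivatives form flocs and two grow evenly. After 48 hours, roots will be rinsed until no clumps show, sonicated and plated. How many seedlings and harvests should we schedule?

**Solution**

The schedule must allow for a discard that, by taking more from some samples, can reorder them. The rinse corresponds to the trimming or the hexane, and loose biofilm to the rim or the ceramides. Here the thickest growth can be what goes, so floc formers read low, however many replicates you add.

Rinse-resistant counts alone can thus reject the best colonizer. Limit every rinse to two slow dips, and add a test of spread. Per strain, allow six seedlings for direct counts, six as donors, six sterile recipients, and perhaps three to photograph before and after dipping. That makes 84 altogether. At 48 hours, harvest the first set and pair each donor with a recipient in fresh medium. Harvest recipients at 96 hours. Rank both assays by mean log CFU/mm, favouring spread if they conflict and the photographs reveal large losses.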